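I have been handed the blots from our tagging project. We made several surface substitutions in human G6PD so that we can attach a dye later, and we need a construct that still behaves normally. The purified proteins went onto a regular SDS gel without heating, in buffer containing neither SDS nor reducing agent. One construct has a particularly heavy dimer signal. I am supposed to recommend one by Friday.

That heavy signal could mean damage. Healthy enzyme ends up around 70% monomer here, whereas poor structural NADP+ binding leaves a stubborn, slower dimer that barely works. Total dimer would mislead me.

I will box the monomer and each of the three dimer bands, subtract background, and divide each by their combined intensity. Extra top dimer with less monomer than identically treated wild type counts against a construct. Other labs report mixed results, so I will check the pattern with defective K403Q and measure activity before recommending anything.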